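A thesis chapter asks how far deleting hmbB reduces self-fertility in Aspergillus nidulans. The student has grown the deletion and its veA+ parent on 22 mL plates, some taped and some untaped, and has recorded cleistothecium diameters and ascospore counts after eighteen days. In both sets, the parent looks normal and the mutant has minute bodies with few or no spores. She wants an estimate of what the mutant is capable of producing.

Each count results from genotype, aeration, position and age together. If the mutant needs intermediate oxygen restriction, tape restricts too much and an ordinary untaped plate too little, so matching failures cannot establish its limit.

An intermediate condition follows: pour 40–45 mL per 9 cm dish and never seal it. Full-sized bodies arise at the perimeter, so sample there. They fill over four to six weeks while viability falls, so harvest near four. Oxygen's role is unproven, and she should check the benefit against her two existing setups at equal ages.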